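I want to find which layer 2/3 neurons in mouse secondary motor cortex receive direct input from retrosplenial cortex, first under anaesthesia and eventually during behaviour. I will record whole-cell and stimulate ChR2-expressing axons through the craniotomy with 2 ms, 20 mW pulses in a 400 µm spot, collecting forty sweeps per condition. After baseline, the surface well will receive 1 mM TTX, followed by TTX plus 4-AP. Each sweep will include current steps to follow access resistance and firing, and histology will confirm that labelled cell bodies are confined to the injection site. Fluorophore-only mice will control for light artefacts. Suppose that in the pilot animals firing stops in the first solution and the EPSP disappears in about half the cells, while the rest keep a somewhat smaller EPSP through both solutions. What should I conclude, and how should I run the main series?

An EPSP that survives TTX before any 4-AP arrives could mean incomplete block. However, firing has stopped at the soma, and superficial axons should see at least as much drug from a 1 mM well. Deeper neurons might still fire, but their spikes would have to cross blocked tissue to reach most synapses on my cell, so a surviving relay seems unlikely.

ChR2 itself offers a better explanation. Besides triggering spikes, it depolarizes boutons directly and admits some calcium. My pulses deliver about 160 mW/mm² at the surface, plausibly enough to release transmitter without spikes or 4-AP. The smaller EPSP would then reflect less efficient release and the loss of polysynaptic input. Heating or photoelectric artefacts should appear in the fluorophore-only mice, and histology should expose local ChR2-expressing cells, so both are covered.

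I am less sure about the cells that lose their response. They may be driven indirectly, or have direct contacts too deep or weakly expressing to release without spikes. If my TTX contains citrate, this dose could bring enough to bind calcium and acidify the well, further weakening release. That could hide a connection but could hardly create one. The 4-AP is meant to rescue weak inputs, yet nothing in this outcome suggests that it changes any cell's classification. It also lengthens the recording and is a convulsant, a risk if it spreads beyond the block in an awake mouse.

Provided the controls are clean, I will read persistent, short-latency EPSPs as direct retrosplenial input and report the other cells as having no direct input detected, making one half a probable lower bound. I will run the main series at the same light settings with baseline followed by TTX alone, using citrate-free toxin in pH-matched solution.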